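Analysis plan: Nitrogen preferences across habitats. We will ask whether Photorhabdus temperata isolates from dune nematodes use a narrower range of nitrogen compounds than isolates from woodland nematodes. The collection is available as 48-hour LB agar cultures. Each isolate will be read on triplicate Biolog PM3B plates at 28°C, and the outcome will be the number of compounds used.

A hasty count could make both groups look like specialists, because Biolog's default fluid, IF-0a, is reported to depress growth and respiration in Photorhabdus. Extra nutrients would leave that cause in place.

Our base will therefore be M9 without ammonium (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8), containing 1× Dye Mix A and 20 mM D-mannose.

The limited evidence concerns two other species, so we will first test isolates from each habitat in both fluids, with equal dye, cell density, mannose and Casamino Acids. Paler IF-0a wells would indicate inhibition.

The PM3B mix will omit Casamino Acids, which would supply nitrogen everywhere. Suspensions at 85% transmittance will be diluted 1:100, dispensed at 100 µL per well and read every 15 minutes for 48 hours.

Glutamine, once verified against no nitrogen, will be our positive control, since previously tested strains could not use ammonium. We will count compounds whose replicate curves consistently exceed the negative control, then compare habitats using one count per isolate.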